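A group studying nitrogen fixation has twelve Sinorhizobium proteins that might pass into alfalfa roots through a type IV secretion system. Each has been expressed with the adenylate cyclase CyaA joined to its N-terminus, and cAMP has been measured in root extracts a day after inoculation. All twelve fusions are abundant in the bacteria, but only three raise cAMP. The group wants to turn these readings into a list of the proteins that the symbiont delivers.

A cAMP reading reports delivery of the whole fusion, which may behave differently from the native protein. The design follows from that fact.

CyaA needs host calmodulin for strong activity, so as a rough model, below saturation:

cAMP = B + k × E × D.

Here B is background, E is the amount of fusion, D is the fraction delivered, and k converts delivered enzyme into cAMP.

A blot establishes E but says nothing about D. That fraction can be near zero because the protein is not a substrate, or because the reporter interferes, perhaps with a signal, folding or chaperone binding. Replicates reproduce the same D and cannot separate these explanations.

Moving the reporter can change D. Although type IV signals are typically C-terminal, some substrates are delivered efficiently only with CyaA at that end, and proteins with a common domain can have opposite preferences. Each candidate therefore needs both placements, and the nine negatives are so far inconclusive.

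1. To vary placement alone, pair CyaA–candidate with candidate–CyaA on the same backbone and promoter, with a stop codon only at the end of each fusion.
2. To establish E, confirm that each is expressed at full length.
3. To estimate B, measure uninoculated roots and roots given bacteria making CyaA alone.
4. To attribute D to the system, test every fusion in wild type and a secretion mutant. A known substrate in its validated orientation must show that dependence too.
5. Because each fusion has its own D, never average the pair. One that reproducibly exceeds B and clearly falls in the mutant supports delivery.
6. If both are expressed and negative with working controls, report "translocation not detected", giving orientations and sampling times.

The model does not locate the signal, so plan truncations once a working fusion is known. Evidence for placement effects covers very few proteins, and comparing the pairs will show whether they matter in this symbiont.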